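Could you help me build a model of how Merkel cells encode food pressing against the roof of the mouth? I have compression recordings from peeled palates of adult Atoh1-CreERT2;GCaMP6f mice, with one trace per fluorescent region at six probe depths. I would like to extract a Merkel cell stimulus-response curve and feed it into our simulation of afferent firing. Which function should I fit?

Ordinarily you would fit a sigmoid to the pooled traces, but that curve could describe the wrong cells. In adult palate, this driver can label mostly non-Merkel epithelium, which also responds to compression.

Labeling may vary between crosses, so first stain yours for GFP and keratin 8, and divide double-positive area by GFP-positive area. If that fraction is low, fit only individual responders confirmed as keratin 8 positive. If you cannot relocate them, record single cells afresh using VGLUT3-Cre, validated the same way, before giving the simulation any parameters.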